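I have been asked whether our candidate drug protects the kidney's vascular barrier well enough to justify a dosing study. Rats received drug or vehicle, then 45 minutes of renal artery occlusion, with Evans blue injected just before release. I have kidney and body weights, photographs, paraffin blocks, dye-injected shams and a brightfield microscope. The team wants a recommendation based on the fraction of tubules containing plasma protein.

My recommendation depends on being able to see leak in the vehicle group. Thin sections can show colorless tubules even when the whole kidney was dark blue. If I scored dye, both groups could sit near zero and I might discard a useful drug.

I will therefore immunostain for albumin, titrating until shams show only light staining in vessels and small tubular droplets. Trapped blood can turn the DAB substrate brown by itself, so I need a peroxidase quench, plus no-primary and DAB-only controls on injured tissue.

On coded slides, I will call a tubule positive if its lumen is brown or its cytoplasm is diffusely brown, ignoring reabsorption droplets. For each rat and zone, I will calculate 100 × positive tubules / tubules examined. Protection should lower that figure, with gross blueness and relative kidney weight in agreement.

I also need adjacent unstained sections, where blue red cells identify blood delivered after injection. A region that never reperfused cannot count as protected. Since evidence that leaked dye goes unseen is slim, I will check those same slides for color in albumin-positive tubules.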